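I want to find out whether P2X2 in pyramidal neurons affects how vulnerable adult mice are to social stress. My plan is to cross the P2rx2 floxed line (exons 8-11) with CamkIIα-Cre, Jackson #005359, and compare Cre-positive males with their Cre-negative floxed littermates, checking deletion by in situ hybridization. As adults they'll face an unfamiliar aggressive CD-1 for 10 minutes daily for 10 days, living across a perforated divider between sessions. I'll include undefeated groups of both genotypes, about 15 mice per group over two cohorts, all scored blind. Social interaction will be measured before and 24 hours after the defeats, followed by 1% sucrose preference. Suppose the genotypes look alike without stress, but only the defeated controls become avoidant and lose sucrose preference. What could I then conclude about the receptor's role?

This Cre line becomes active around the third postnatal week in forebrain excitatory neurons, most strongly in CA1, so deletion largely spares early development. A pre-existing difference in sociability or sweet preference could masquerade as resilience, but the pre-defeat test and undefeated groups show none. Blind scoring, littermate controls and agreement between two distinct behaviours further support a difference in the response to stress.

With deletion confirmed and a genotype-by-defeat interaction in the analysis, I could conclude that P2X2 in the targeted forebrain pyramidal neurons promotes susceptibility to social defeat in adult males, and that removing it protects against stress-induced social avoidance and loss of sucrose preference.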